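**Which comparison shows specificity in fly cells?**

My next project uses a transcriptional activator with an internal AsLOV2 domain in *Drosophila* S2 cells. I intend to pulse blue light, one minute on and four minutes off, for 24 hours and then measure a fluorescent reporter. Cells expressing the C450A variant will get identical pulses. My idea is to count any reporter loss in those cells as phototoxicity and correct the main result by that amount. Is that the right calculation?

That correction works only if the mutant activator itself ignores your pulses, so establish that first. Otherwise you could remove real switching from your result and call it toxicity.

The reason to check is that AraC containing AsLOV2 C450A turns off in *E. coli* given 16 hours of unbroken blue light at a modest 6 W/m². Perhaps the domain reaches its lit state without the usual cysteine, or perhaps lamp heating has a hand in it. A different activator receiving pulses in insect cells won't necessarily do the same, but I wouldn't assume the dark intervals protect it.

Here is what I'd do:

1. Prepare cells expressing the C450A variant, the activator with no LOV insert, and your switchable construct. Use the same reporter and replicate wells throughout.
2. Divide them between two matched plates and shield one with foil. Set the plates next to each other, and check that their temperatures stay comparable.
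3. Run the exact program, including its intensity, pulse spacing and all 24 hours. This matters most, because passing a one-hour test would not establish that the mutant holds for a day.
4. Measure both plates in the same way. For every construct, calculate R = background-corrected signal with pulses ÷ background-corrected signal under foil.
5. Compare the controls. If the insert-free R is near one but the C450A R is clearly different, the mutant is not light-insensitive in your experiment. If both fall, look into toxicity or bleaching, reduce the dose and repeat. If both stay near one, you can use C450A as a control for that program.

For your main result, report the switchable construct against its own shielded wells, and estimate nonspecific light effects from the activator that has no insert.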